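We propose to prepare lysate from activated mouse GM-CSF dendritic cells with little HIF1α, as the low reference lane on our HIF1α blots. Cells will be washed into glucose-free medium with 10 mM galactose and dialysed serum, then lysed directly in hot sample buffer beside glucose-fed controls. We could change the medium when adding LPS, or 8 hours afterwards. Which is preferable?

Review. HIF1α is notorious for decaying during harvest, but direct lysis answers that concern. I also considered whether removing one fuel while offering another might preserve the very output that you hope to suppress. It does for mTORC1: in galactose these cells respire enough to keep the energy sensor AMPK off, so mTORC1 looks indifferent to glucose.

Such compensation misleads only if it maintains what is being measured. It will presumably occur in your cultures, but you want the lysate solely for its lack of HIF1α. That protein has a separate requirement for glucose and is lost in galactose even with mTORC1 running.

Keep the galactose, and choose the later change, because early activation needs glycolysis. Give LPS for 8 hours in normal medium, wash, switch, and lyse about 20 hours afterwards.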